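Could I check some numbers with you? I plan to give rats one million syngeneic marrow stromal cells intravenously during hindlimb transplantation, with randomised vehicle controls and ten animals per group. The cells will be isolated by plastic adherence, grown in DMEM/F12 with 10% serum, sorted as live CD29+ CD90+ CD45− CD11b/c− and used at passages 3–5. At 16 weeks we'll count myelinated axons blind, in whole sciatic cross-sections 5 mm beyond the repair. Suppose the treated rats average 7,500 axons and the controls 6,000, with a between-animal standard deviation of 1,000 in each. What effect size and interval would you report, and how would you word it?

The passage range catches my eye first, because stromal cells can drift in culture. To matter here, potency would have to change sharply across passages 3–5, which is a narrow, early window for sorted cells. Any modest variation is already in your treated group's mean and standard deviation, and it can't create a difference from randomised vehicle controls. I'd analyse the groups as planned.

The difference is 1,500 axons, with a standard error of 1,000 × √(2/10), or 447. With 18 degrees of freedom, t is 2.10, so the 95% interval is 1,500 ± 940. Cohen's d is 1.5, although the axon count is more useful to lead with.

I'd write: "At 16 weeks, rats given passage 3–5 marrow stromal cells had more myelinated axons 5 mm distal to the repair than vehicle controls (7,500 ± 1,000 versus 6,000 ± 1,000, mean ± SD; ten per group). This was a 25% increase, or 1,500 axons (95% CI 560 to 2,440; p ≈ 0.004)."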